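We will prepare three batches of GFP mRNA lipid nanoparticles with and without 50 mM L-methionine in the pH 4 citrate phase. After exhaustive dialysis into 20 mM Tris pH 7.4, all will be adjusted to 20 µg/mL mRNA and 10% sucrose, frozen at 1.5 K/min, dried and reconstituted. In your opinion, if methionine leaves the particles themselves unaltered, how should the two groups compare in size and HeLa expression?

The comparison depends on whether any methionine is still present during freezing and drying. At pH 4 and at pH 7.4, methionine is a small, water-soluble, largely zwitterionic molecule of about 149 Da, with little affinity for lipid or RNA. Exhaustive dialysis should therefore remove essentially all of the free material.

Some could remain trapped inside the particles. However, at 20 µg/mL mRNA, they occupy roughly 0.05% of the sample volume. Even if that entire volume retained 50 mM methionine, the overall concentration would be only about 25 µM, and the true figure is probably much lower. That is negligible as a lyoprotectant beside roughly 290 mM sucrose, and after dilution onto cells it adds little to the methionine already in the medium. Protection against oxidation during mixing would amount to altering the particles, which the premise excludes.

The two groups thus enter the freezer as effectively the same formulation, and should show the same size, polydispersity and HeLa GFP expression within batch variation. Drying may enlarge the particles or reduce expression somewhat, but equally in both. Testing methionine as a protectant during drying or storage would require adding it after dialysis, with the sucrose.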